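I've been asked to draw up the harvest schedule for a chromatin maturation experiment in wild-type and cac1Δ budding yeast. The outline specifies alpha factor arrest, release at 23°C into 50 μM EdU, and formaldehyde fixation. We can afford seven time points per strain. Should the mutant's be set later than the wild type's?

Before choosing times, I notice that the process I'm scheduling around will always be running with a label in it. A probe lodged in active machinery can change its behaviour while the cells stay alive. The actin stain SiR-actin does this to HeLa cells, distorting their outlines, probably by stabilising filaments.

So would a late mutant be late by nature? Without EdU, cac1Δ replicates at about the normal time. With this dose, which wild type handles, it can turn on its checkpoint and struggle badly through S phase. That is only a qualitative finding, with no known cause, but later harvests would still collect stressed cells, and I'd be calling their chromatin the CAF-1 phenotype. Nor has a lower dose been validated.

I'll change the label for both strains, then. I'll grow them in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, arrest for 90 minutes, hold for 60 in light medium with alpha factor, and release without EdU. Both get harvests at 33, 38, 43, 48, 54, 60 and 80 minutes, adjusted to their measured replication timing. I also need to book three days of ultracentrifuge time per run to separate the replicated nucleosomal DNA in CsCl.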